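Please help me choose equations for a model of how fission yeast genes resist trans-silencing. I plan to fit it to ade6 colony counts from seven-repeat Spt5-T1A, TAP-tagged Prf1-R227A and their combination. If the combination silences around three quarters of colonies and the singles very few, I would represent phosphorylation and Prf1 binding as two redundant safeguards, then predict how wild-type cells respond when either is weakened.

Those counts would build a truncation effect into your wild-type model. Seven repeats is itself a mutation, though it looks normal alone, and the synergy disappears with the native eighteen. Collect fitting data using fully substituted eighteen-repeat Spt5 at its own locus, testing wild type, singles and double together, plus tagged wild-type Prf1 with each array. With negligible background, compare the double, allowing for uncertainty, with max(a, b) for epistasis and a + b − ab for independence, where a and b are the single-mutant frequencies. Leave out any redundancy term that only the short array supports.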